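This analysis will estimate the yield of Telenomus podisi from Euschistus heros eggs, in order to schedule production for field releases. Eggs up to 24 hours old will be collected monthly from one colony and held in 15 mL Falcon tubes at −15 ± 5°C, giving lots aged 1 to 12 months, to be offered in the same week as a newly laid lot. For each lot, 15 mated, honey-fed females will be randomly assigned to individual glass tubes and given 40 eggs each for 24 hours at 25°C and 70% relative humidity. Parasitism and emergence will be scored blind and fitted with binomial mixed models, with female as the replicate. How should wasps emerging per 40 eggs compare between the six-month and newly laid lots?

Telenomus podisi develops entirely inside one host egg. The female must accept that egg, and its contents must then feed her offspring through to adulthood. The host embryo need not be alive, so frozen eggs can work, but their water content and nutritional quality must be preserved.

Could six months in this freezer degrade them enough to matter? Storage at −80°C or in liquid nitrogen nearly halts deterioration, but −15°C does not. Ice crystals disrupt the contents, and swings between −20 and −10°C encourage those crystals to grow and water to migrate out of the eggs into frost in the tube. Lipid oxidation and some enzyme activity also continue. These changes accumulate over months and affect only the stored eggs, so randomisation and blind scoring will not cancel them.

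The six-month lot should therefore yield fewer wasps per 40 eggs than the newly laid lot, probably substantially fewer. Both parasitism and emergence from parasitised eggs may fall, and the losses multiply. As an illustration only, retaining 70% of each would leave about half the fresh yield. The actual size of the loss must come from the assay.

We will estimate yield as 40 × proportion parasitised × proportion emerging, and report each lot relative to fresh eggs with a confidence interval. Releases will be scheduled from these age-specific yields. If the six-month yield is too low, we will shorten storage or move to colder storage.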